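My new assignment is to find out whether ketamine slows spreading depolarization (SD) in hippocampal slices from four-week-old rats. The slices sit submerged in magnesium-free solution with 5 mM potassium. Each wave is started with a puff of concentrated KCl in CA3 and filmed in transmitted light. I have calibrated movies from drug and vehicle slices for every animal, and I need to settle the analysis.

The standard approach is to compare wave speeds between treatments, which fails if the preparation supplies no waves. That happens when one waits for spontaneous SD in submerged rat slices, since this solution mostly gives them seizure-like events. Spontaneous waves would call for mice with two-sided flow, or an interface chamber.

Our waves are started by a KCl puff, however, so rats are suitable and I can proceed normally. I will divide the distance each front travels by its travel time, average by treatment within each rat, and compare the paired values.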